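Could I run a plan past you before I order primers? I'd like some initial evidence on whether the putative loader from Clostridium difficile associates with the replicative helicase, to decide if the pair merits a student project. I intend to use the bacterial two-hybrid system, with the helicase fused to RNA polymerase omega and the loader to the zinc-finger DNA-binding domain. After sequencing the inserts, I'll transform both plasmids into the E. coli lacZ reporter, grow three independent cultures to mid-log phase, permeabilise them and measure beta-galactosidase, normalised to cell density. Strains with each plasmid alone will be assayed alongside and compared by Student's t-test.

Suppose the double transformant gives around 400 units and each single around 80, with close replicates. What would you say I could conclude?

The signal begins with two fusion proteins. The zinc-finger domain places the loader upstream of a weak promoter, while omega attaches the helicase to RNA polymerase. Contact between them holds polymerase at the promoter and increases lacZ transcription. Along the way, either fusion could misfold, be degraded or become tied up in oligomers, particularly the hexameric helicase. Such losses would mostly weaken the signal, so they would complicate a negative result but would hardly create a fivefold rise.

The proteins could also reach the promoter without each other's help. The tethered loader might recruit polymerase itself, or the helicase fusion might increase transcription through its affinity for DNA. The single-plasmid strains test these possibilities, and both give only 80 units. Even adding their signals, which counts basal expression twice, gives just 160. Bridging by an E. coli protein or nonspecific stickiness remains possible, but is less likely than association between a helicase and its predicted loader from the same organism.

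Finally, transcription becomes enzyme activity divided by cell density. Carrying two plasmids, especially ones encoding replication proteins, could alter growth, cell shape or reporter copy number. Permeabilisation gives the substrate access to the enzyme, and mid-log sampling with density normalisation removes much of the growth difference. The remainder would have to be fivefold to explain the result, which is implausible in reasonably healthy cultures.

The result would therefore be good initial evidence that the putative loader associates with the helicase in this system, and enough to justify a student project. It would not establish affinity, direct contact or loading activity. The primers can be ordered as planned, with unrelated fusion partners and a purified-protein binding assay as natural first steps for the student.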